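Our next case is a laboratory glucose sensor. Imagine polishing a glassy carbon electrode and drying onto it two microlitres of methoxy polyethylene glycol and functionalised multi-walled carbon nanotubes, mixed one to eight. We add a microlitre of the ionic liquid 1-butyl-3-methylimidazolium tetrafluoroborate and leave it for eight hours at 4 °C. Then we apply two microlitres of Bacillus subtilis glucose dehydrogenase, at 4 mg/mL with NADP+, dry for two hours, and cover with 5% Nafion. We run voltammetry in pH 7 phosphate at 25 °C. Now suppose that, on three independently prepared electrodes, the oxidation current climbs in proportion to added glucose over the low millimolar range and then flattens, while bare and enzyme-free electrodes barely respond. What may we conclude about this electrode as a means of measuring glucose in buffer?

We may conclude that the electrode measures glucose in this buffer over the low millimolar range, once calibrated. The response recurs in three preparations and requires the enzyme, as we expect if glucose dehydrogenase makes NADPH that the electrode then oxidises. The plateau is consistent with saturation of the enzyme layer, so we dilute stronger samples into the linear range.

We might wonder whether the nanotubes, polymer or ionic liquid have distorted the protein. To undermine the measurement, that would have to abolish the response or make it erratic, and we see neither. Any change in activity or affinity is already included in our calibration, which uses the same immobilised enzyme.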